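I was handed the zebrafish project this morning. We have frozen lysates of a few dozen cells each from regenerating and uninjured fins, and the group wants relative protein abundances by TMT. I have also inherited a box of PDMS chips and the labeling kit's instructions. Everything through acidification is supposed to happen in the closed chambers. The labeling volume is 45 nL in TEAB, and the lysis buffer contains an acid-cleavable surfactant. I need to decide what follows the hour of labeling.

Most people would follow the kit, with 15 minutes of hydroxylamine and then acid. In PDMS, though, hydroxylamine and formic acid can leave dark channels and bubbles that push samples out of place. I would probably blame carbon dioxide from TEAB and waste days changing buffers. Switching to Tris avoids the trouble with TEAB still present, so I will start there.

Reaching 50 mM takes 15 nL of 200 mM Tris, pH 8. Its amine will consume the spare TMT. I will shake for a whole hour, since mixing could take 20 minutes of that. Next I will add 60 nL of 10% formic acid to make 5%, hold for 55 minutes at 40 °C for the surfactant, pool, and desalt on C18. I must check that 120 nL fits.

The chemistry behind the bubbling is unproven, and my chips may behave differently. I will photograph a blank run to see that the chambers stay clear. I will also spike unlabeled peptide into a quenched practice reaction, and quench longer if it gets tagged.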